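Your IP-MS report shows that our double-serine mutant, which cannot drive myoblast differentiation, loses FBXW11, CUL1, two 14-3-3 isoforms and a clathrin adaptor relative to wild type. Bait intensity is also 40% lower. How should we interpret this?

My best guess is that the serines form a phosphorylation-dependent docking site, but the data don't yet say which partner drives differentiation. FBXW11 and CUL1 probably represent one lost interaction with an SCF ligase. The 14-3-3 proteins may bind the same region independently, and the clathrin adaptor could too, or could reflect altered localisation.

First normalise each partner to bait in every replicate. With 40% less bait, a drop of about 0.7 log2 units is expected, so trust only losses well beyond that, and be cautious about proteins that were near the detection limit in wild type. Blot the inputs to distinguish lower expression from poorer capture. Losing a degron would usually stabilise a protein, so lower abundance would not fit simple FBXW11-driven turnover.

Next, repeat the co-IP and differentiation assay at matched expression, and check localisation. If wild type still works at the mutant's level, dosage is not the explanation. Include phosphatase inhibitors, with a phosphatase-treated sample to test phosphorylation dependence.

Then deplete each confirmed partner and ask whether wild type still drives differentiation, relative to depletion alone. Target BTRC along with FBXW11 because they overlap. F-box-deleted FBXW11 is no substitute, since it covers the site and can exclude the other partners too. Activity surviving knockdown may reflect residual ligase, and evidence that such sites work without it is mixed. Check by comparing wild type with your mutant in double knockouts, with and without FBXW11 add-back. If depletion itself blocks differentiation, use neighbouring mutations that separate FBXW11 from 14-3-3 binding.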